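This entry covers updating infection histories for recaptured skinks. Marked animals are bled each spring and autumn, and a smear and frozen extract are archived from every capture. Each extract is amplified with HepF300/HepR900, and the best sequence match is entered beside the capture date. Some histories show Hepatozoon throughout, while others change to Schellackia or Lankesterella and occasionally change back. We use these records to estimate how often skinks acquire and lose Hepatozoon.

1. Enter Hepatozoon as "undetermined" for every capture with a Schellackia or Lankesterella read, regardless of trace quality. The primers prefer these eimeriorinids in mixed infections, so gaining a second parasite can look like losing the first.

2. Retest that capture's extract by HEMO PCR, which is hemogregarine-specific, or by melt-curve qPCR with calibrated controls. Sequence any second melt peak to confirm its identity. Resequencing the original product would only show the dominant parasite again.

3. Examine the matching smear. Gamonts establish hemogregarine infection, but their absence cannot exclude a light one.

4. Change the entry to "not detected" only when the independent molecular test is negative. Treat unresolved captures as missing, because scoring them as negative creates false recoveries and reinfections.

5. Give each season's detected prevalence as P/N to (P+U)/N, for P positive and U unresolved among N skinks, so that the uncertainty stays visible.

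6. Run known mixtures before publishing rates. Support for the primer preference is still slim, and its strength in our assay needs checking.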